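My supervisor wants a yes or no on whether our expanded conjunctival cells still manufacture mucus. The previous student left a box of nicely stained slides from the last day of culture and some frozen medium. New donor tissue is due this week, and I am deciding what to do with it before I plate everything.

I mustn't plate it all. Fresh epithelium, frozen for RNA and protein, will be my yardstick. Those slides and tubes cannot settle the question, since cells may still stain and shed mucin once MUC5AC message has vanished and intact protein is scarce. After one week and again after two, I'll measure the message, the high-molecular-weight MUC5AC smear, and mucin inside and outside the cells, keeping collection times equal and adjusting for cell protein. I'll answer yes only if these hold up over time and against my yardstick. Staining without message means no.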